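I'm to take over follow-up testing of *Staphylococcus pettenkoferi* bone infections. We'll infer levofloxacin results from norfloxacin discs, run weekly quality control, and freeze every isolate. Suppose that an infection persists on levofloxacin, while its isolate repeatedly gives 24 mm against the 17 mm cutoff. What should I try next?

Another disc would only consult the same genus-wide rule. Standards drawn from one group misjudge another when their typical values differ. I'm reminded of avian reovirus sequencing, where a culture-adapted control promises far more viral reads than field isolates give, possibly through higher titer.

Here the better-known staphylococci set the expectation, and my isolate could look treatable when it isn't. *S. pettenkoferi* usually gives about 36 mm, which probably explains why levofloxacin-resistant isolates can still pass at 22–25 mm.

So 24 mm calls for a levofloxacin minimum inhibitory concentration, although persistence could have other causes. I'd alert the clinician, suspend the inferred result and run broth microdilution. If it exceeds 1 mg/L, I'd confirm with a gradient strip and amend the report to resistant.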